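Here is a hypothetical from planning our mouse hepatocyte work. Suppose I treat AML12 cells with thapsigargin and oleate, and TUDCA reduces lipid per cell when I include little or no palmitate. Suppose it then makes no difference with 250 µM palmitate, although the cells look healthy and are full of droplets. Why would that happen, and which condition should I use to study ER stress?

That pattern would mean the heavy load is masking rescue. It happens in a human iPSC-derived hepatocyte line, where TUDCA works at 0–50 µM palmitate and stops working at 200 µM in viable cells. The cutoff in AML12 could be different.

The cause isn't known. Lipid from fatty acids alone can't be the whole answer in the human cells, since it supplies only about half the signal. The combined insult might exceed the chaperone's capacity, or TUDCA might be a weak inhibitor of fatty acid uptake that plentiful palmitate overcomes. Your pattern would fit either.

To choose a condition, run 0, 50 and 250 µM palmitate side by side with 25 µM oleate and 1 µM thapsigargin, following 500 µM TUDCA or vehicle. Use equal albumin, fatty acids alone at every load, and carrier and thapsigargin-only controls. Score lipid per cell and nuclei after 18 hours.

If the result is as you imagine, adopt 0–50 µM despite the weaker staining. Then test a pathway knockdown there, and assign the lipid to ER stress if both it and the stress markers fall.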